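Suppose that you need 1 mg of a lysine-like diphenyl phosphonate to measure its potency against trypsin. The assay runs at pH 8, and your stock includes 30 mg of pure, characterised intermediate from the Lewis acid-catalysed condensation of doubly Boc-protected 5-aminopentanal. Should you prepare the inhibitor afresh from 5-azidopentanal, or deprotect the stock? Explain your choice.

Model answer: This route exposes an acid-sensitive mask to a Lewis acid, which can waste material by uncovering a reactive group too soon. That possibly explains why the double Boc aldehyde condenses in 5% or less, against about 60–70% for the azide.

Such losses matter only if the condensation must still supply material. However wasteful it may have been, ample pure intermediate is available. Both routes lead to the same compound, whose potency cannot depend on the yield of an earlier step.

Deprotect the stock. Remove the Boc groups with trifluoroacetic acid in dichloromethane, purify and characterise the amine salt as usual, and measure its inhibition by progress curves.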